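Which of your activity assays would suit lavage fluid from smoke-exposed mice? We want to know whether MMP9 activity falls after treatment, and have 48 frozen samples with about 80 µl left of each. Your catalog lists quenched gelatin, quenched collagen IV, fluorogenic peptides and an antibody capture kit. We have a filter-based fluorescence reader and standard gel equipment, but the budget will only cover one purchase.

Buy the antibody capture kit, provided it recognizes mouse MMP9, measures activity and suits your reader's filters. Smoke-exposed lavage contains other proteases, including MMP12 and neutrophil elastase, so the three substrates alone cannot single out MMP9.

- Pilot a pooled sample at 1:2, 1:5 and 1:10 to check sensitivity.
- Measure without APMA for endogenous activity, adding APMA wells for total MMP9 if space allows.
- Count wells first, because 48 duplicates fill a plate before standards.
- Thaw once on ice, avoid EDTA and reserve 15 µl for homemade gelatin zymograms, which show pro and processed forms.

If the treatment is a reversible MMP9 inhibitor, capture washes can remove it. In that case, or if the kit is unsuitable, choose quenched gelatin plus zymography and report total gelatinase activity. Skip the quenched collagen IV, a human protein that mouse MMP9 may barely cut.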